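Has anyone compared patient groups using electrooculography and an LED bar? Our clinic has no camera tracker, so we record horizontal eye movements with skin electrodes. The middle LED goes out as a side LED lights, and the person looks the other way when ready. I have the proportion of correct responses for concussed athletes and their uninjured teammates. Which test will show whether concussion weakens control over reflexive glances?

No test on those proportions can untangle capture, forgotten instructions and response timing, whatever the recorder. Reprogram the bar so that the middle LED going dark means "move now", with a 450 ms deadline and the side LED following unpredictably 0–350 ms later. Retain even premature saccades. Graph accuracy against saccade onset minus side-LED onset, compare recovery to 75%, and count lapses only where each group levels off. Urgency should reveal capture around 100 ms, whereas unhurried errors often occur at 160–250 ms. Reports differ, so check that your own curves dip.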